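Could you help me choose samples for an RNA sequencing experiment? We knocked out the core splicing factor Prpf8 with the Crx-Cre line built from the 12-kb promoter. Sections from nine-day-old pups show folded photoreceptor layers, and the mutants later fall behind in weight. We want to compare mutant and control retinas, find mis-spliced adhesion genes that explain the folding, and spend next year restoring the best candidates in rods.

A candidate list from these mice could send you after a folding defect that does not originate in rods. Your driver also removes Prpf8 from pigment epithelium and parts of the brain, so the sequencing would mix photoreceptor effects with responses to damaged neighbors and general illness. Sorting rods would not remove those responses.

Make the sequencing cohort with the 219-kb BAC-Crx-Cre instead. Verify with a tdTomato cross that recombination includes photoreceptors and excludes pigment epithelium, noting bipolar involvement. Establish PRPF8 loss by section staining. At nine days, compare layering and disc formation with Cre-negative flox/flox littermates, and follow growth in the remaining pups.

Let that anatomy decide the project. If folds vanish while outer segments still fail, sequence before substantial cell loss and make outer segment formation your rescue endpoint. If folds persist in healthy pups with unrecombined epithelium, the adhesion screen becomes reasonable. The difference between these drivers is known from only one gene pair, so get this answer for Prpf8 before paying for libraries.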